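CD11b, a surface protein used to pick out the brain's resident immune cells, falls sharply in some of them when they develop without the actin regulator Arp2/3. The reason is unknown, but routine sorting risks discarding the most altered cells. What I take from this reading is that a detection rule suited to normal specimens can exclude the abnormal ones I care about.

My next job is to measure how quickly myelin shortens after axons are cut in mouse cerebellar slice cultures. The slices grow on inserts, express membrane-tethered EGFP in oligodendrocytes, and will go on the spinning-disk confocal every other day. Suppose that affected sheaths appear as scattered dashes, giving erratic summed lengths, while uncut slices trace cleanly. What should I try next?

I too would be asking altered material to pass a brightness test suited to healthy material, and the most changed parts could fail it. Membrane between the dashes would be my CD11b-low equivalent: present but excluded, making shortening look too fast. I claim no shared mechanism, and whereas a sorting gate can be widened, lowering my threshold cannot recover signal that was never recorded.

In living cortex, sheaths deprived of axons can keep dim bridges that two-photon detects and confocal can miss, so subtracting gaps probably inflates loss. For slices, that is only a suspicion. I would image cut and uncut cultures both ways in one sitting. If confocal falls short only on affected sheaths, I will repeat the series with two-photon at 920 nm, counting bright pieces and their bridges as one sheath.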